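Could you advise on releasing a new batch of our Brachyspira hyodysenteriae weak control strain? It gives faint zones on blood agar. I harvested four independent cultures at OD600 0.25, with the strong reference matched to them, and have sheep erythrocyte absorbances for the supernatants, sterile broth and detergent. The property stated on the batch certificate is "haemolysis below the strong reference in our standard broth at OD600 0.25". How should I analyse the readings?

Use the data you have. A denser harvest is needed when "weak" describes an isolate's general capacity, because some strains catch up as the culture thickens. Your certificate defines the property at OD600 0.25, which is exactly where you measured it.

Calculate percentage lysis as 100 × (sample − broth)/(detergent − broth), and compare the batch with the reference, using cultures as replicates. If it is clearly lower relative to the spread of your controls, it meets the specification. Keep the stated condition on the certificate.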